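When a chemical blocks only half of a transporter's binding, a hasty reader concludes that the modified protein still partly works. But if the target site faces into the cell, too little chemical may have crossed the membrane. With enough detergent, inhibition can become complete. A weak response may thus measure access more than the target itself.

**Exercise**

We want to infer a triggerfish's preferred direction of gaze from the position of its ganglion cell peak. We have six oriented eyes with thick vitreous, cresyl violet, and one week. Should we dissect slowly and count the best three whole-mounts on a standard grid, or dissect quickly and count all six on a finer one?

**Solution**

The dye must cross any remaining vitreous, as the chemical must cross the membrane. If the true peak is covered, the highest count will fall elsewhere and suggest the wrong direction. Extra sites and eyes could simply repeat that mistake.

Choose slow dissection. In these fish, the gel can be hardest to shift along the central meridian. The resulting pale staining probably splits a streak into false patches and lowers its peak two- to threefold, leaving peripheral counts normal. There is no established detergent dose to borrow here, so remove the gel physically, without scraping. Let "best" mean stained as strongly along the meridian as at the margins, and locate the peak only in those retinas.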